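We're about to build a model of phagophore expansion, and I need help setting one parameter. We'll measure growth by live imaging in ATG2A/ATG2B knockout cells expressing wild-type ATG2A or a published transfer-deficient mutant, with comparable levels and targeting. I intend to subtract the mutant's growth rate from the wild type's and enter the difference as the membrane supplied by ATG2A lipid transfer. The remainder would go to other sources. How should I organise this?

First establish what the mutant lacks, because your subtraction assigns its whole deficit to transfer. ATG2A also tethers membranes, and you should expect this kind of mutant to tether poorly in vitro. That is a bench observation, and whether it holds in cells is open.

Before fitting, assay purified mutant and wild type together on donor and acceptor liposomes, at a few concentrations around 250 nM. Take absorbance at 405 nm for tethering and NBD dequenching for transfer from the same wells, with protein-free and liposome-free controls. Dequenching alone won't do, since weak tethering can depress it.

If both activities drop, verify protein quality and rerun the pair with 100 nM WIPI4. That enhances wild type, and you will have to see whether it helps the mutant.

With tethering intact and transfer lost, you have support for treating the difference as transfer-dependent growth. With tethering low or unmeasured, name the parameter "growth lost in the mutant", state that impaired tethering may contribute, and leave the split between membrane sources unassigned.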